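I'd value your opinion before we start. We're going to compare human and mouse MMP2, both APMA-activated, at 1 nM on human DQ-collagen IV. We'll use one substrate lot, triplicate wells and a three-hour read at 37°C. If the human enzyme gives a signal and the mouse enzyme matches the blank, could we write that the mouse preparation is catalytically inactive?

You would be judging enzymes from two species by a single substrate. Silence in such a test can mean either that the enzyme cuts nothing or that it doesn't cut this, because relatives needn't share every substrate. Your mouse MMP2 could thus be written off while still active.

I can't predict that for MMP2, but MMP9 gives cause to check. At 1 nM, human MMP9 digests human DQ-collagen IV, while mouse MMP9 reportedly doesn't, though it cleaves gelatin and peptide. The evidence is sparse and the reason unknown.

Do what is advised for that pair, and test both preparations on 25 µg/ml DQ-gelatin for 30 minutes, with a blank. Suspect the mouse preparation only if it fails there too. Otherwise, report no detectable cleavage of this collagen at 1 nM, and compare activities on gelatin.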